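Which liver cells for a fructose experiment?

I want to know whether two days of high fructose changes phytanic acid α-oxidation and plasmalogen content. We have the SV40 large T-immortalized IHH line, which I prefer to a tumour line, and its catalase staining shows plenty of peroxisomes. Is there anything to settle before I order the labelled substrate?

Best answer: Change cells first. IHH lacks PEX7, the receptor for proteins with peroxisomal targeting signal 2 (PTS2), so both your readouts will be markedly deficient before you add fructose. Catalase enters by the separate PTS1 route and looks fine regardless, as does β-oxidation. Co-stain your stock for peroxisomal thiolase: a diffuse signal beside catalase dots reveals the defect.

Run α-oxidation in HepG2 or control skin fibroblasts. Run plasmalogens in the fibroblasts. HepG2 can be very low in plasmalogens, so use it for those only after measuring your stock against fibroblasts.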